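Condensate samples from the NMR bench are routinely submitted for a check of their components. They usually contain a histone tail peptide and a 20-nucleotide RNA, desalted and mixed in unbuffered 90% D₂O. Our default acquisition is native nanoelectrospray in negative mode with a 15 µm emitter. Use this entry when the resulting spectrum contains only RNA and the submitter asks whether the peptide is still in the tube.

1. Run a matched H₂O mixture before reporting peptide loss. This is the decisive control, because D₂O can hide a peptide that otherwise gives strong anions, while leaving RNA visible even in desalted samples.
2. Prepare replicates at about 10, 25, 50 and 90% D₂O. Keep concentrations and emitter size identical so that only the solvent varies.
3. Acquire both polarities from one emitter without retuning, since positive mode helps reveal the loss due to isotope broadening alone.
4. Calculate loss = (signal-to-noise in H₂O)/(signal-to-noise in D₂O), using each component's tallest peak. Count sodium adducts at spacings of 22/z, or 21/z where deuterium is replaced. Disproportionate negative-mode loss with rising adduction indicates suppression, probably from signal splitting.
5. Try a 1 µm emitter, ammonium acetate or in-source activation near 100 V, adjusted for the instrument, because each can reduce adduction. Recovery will be partial, and activation may dissociate complexes.
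6. Obtain ratios by quantitative NMR, since peptide can obscure RNA in H₂O. Never use the losses as correction factors, as the effect depends on conditions and is documented for few analytes.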